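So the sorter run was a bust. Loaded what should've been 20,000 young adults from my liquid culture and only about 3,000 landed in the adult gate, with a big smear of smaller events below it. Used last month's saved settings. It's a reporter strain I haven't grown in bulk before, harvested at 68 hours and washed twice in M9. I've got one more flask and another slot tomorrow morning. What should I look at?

Most likely the reporter strain grows slowly and many were still larvae. Today, stage 50 to 100 worms from the remaining flask.

1. Mostly L4s means a delay. They should be adults tomorrow at 20 °C, but L3s may need a later slot.
2. Thin, uneven worms in cleared medium suggest underfeeding or crowding. Feed now and split if dense. If you use heat-killed bacteria, even a modest shortfall can produce dauers (thin, dark, not pumping), which won't be adults by morning.
3. Adults plus tiny larvae or debris need cleaning up. Settle by gravity for three to five minutes, three times, since spinning pellets everything.
4. Clean adults implicate the saved gate, as this strain may be smaller or paler.

Tomorrow, recount adults after washing, using 0.01% Triton X-100 to limit sticking. Sort 20 events each from the gate and smear onto a slide, then redraw the gate before running the rest.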